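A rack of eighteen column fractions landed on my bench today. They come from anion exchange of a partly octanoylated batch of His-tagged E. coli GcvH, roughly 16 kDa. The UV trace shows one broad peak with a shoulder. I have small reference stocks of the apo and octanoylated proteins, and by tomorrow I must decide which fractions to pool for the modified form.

A 126 Da difference sounds hopeless for SDS-PAGE, yet mass is a poor guide for this small acidic protein, which binds SDS weakly. The octanoylated form travels visibly faster on a 12% SDS gel, and a 12% native gel would be less clear.

I will put a little of each fraction into SDS loading buffer and run them beside my references, loaded singly and mixed. Once the mixture splits cleanly, I will read the lower band as product and pool the fractions where it dominates.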